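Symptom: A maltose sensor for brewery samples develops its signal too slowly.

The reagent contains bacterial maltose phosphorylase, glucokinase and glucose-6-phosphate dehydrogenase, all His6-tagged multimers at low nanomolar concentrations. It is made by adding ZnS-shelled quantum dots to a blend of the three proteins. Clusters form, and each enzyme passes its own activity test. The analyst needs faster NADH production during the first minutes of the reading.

The dots meet all three tagged multimers at once. Rapid, tight cross-linking probably fixes their neighbors on contact, and blending tends to give less flux than loading in reaction order. Loading backward is poorer still.

Add phosphorylase to the dots first, glucokinase second and dehydrogenase last, allowing 10 minutes for each. For a possible further gain, supply a fresh third of the dots 10 minutes ahead of each protein. Not every lab sees an improvement, so test both preparations against the blend in triplicate, with equal concentrations and final incubations.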